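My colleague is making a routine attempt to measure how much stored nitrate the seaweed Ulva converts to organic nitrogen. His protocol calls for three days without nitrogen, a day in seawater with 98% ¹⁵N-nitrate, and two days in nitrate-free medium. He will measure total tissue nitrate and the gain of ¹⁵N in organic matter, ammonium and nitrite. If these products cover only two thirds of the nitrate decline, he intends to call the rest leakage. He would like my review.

The ¹⁵N in these products comes from the tissue's nitrate store, and a well-mixed store passes on about its own isotope fraction. Any unlabeled nitrate is consumed too. It counts toward the decline in total nitrate while adding nothing to the labeled products, which makes it look just like leakage.

In a marine diatom, starvation followed by nearly pure tracer can leave the store only about half labeled. Whether Ulva behaves similarly is unsettled, so he should treat its enrichment as unknown. A store that was two-thirds labeled would explain his entire supposed leak. Measuring it takes only a few more samples, and I recommend these changes.

1. At the end of loading, rinse the tissue with nitrate-free NaCl solution at the medium's salinity, so that adhering tracer is not counted as stored.
2. Take three samples straight away, remove the liquid and freeze them at -20°C for extraction.
3. Split each extract. Measure total nitrate on a NOx analyzer and ¹⁵N-nitrate by the cadmium/sulfamic acid assay, including a standard of known enrichment.
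4. Calculate f as labeled nitrate over total nitrate. This is the most important addition, and each loaded batch needs its own value. Neither the 98% on the bottle nor the diatom's one half can stand in for it.
5. Follow tissue nitrate and products in triplicate. Confirm that the store is not replenished, which supports using one f throughout.
6. Divide each product's gain in ¹⁵N since time zero by f, add the results, and compare the sum with the total nitrate decline.

An f equal to the tracer's will leave his gap almost unchanged, while a lower one will shrink it. He should report the corrected organic nitrogen as the amount assimilated, and analyze the medium for escaped nitrate before calling any remaining gap leakage.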